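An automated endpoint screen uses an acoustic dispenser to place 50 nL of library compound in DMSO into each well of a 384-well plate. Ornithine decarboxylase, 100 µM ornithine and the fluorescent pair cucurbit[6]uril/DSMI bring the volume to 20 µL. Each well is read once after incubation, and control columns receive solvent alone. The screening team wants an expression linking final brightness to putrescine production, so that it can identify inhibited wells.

Brightness comes mainly from dye bound to the host, so begin with everything that competes for that host. In a simple equilibrium model, the fraction holding dye is

θ = K_D[D]/(1 + K_D[D] + K_P[P] + K_S[S]),

where D, P and S are free dye, putrescine and DMSO, and each K is an association constant.

It is tempting to discard the solvent term because K_S is only about 1,200 M⁻¹. However, these wells contain 0.25% DMSO, or 35 mM, making that term about 40.

Setting putrescine to zero and dividing by the solvent-free value gives 1/(1 + [S]/S_half), where S_half = (1 + K_D[D])/K_S, if free dye changes little. The halfway point is near 0.056%, so

remaining signal ≈ 1/(1 + DMSO%/0.056).

Here, less than a fifth remains for putrescine to act on. Dividing by solvent controls rescales that remnant along with its noise. The solvent term itself must shrink, which leads to this procedure.

1. Titrate DMSO up to 0.25% against the complex and free dye. Define the window as fluorescence without putrescine minus fluorescence with saturating putrescine, and find the highest solvent level that preserves it. Expect about 0.005%, but rely on your titration, because the evidence is narrow and conditions matter.

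2. Use aqueous stocks, or omit reporter from the reaction plate and transfer timed aliquots into a reporter plate for prompt reading. The minimum dilution is 0.25/0.005, or 50-fold.

3. Allow for product dilution, which leaves at most 100/50 = 2 µM putrescine. Choose enzyme, substrate and incubation time using standards matched for substrate and solvent. More ornithine weakens apparent competitive inhibition.

4. Use dilute buffer, such as 10 mm Tris, if pH remains stable. This helps the window without preventing solvent competition.

5. Verify that enzyme-free vehicle and solvent-free wells have similar brightness and putrescine responses, and test compounds without enzyme for host binding.

A well that stays bright can then be scored as inhibited.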